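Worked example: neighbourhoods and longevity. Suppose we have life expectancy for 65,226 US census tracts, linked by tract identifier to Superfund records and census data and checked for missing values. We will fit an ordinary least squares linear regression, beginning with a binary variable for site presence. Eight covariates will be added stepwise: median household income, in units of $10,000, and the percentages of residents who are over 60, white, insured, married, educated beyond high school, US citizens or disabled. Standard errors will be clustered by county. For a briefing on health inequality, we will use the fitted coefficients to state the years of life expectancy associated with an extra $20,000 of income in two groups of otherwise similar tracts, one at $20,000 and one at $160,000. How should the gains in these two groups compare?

Let's write down the income term first: a coefficient, b, times income in units of $10,000. Adding $20,000 changes predicted life expectancy by 2b. Starting income has dropped out, so we get the same answer at $20,000 and $160,000 whatever the data look like. Neither the other covariates nor clustered standard errors changes that.

Now we ask whether a constant slope is a reasonable approximation. It could be over a narrow range, but we are comparing opposite ends of the distribution. Going from $20,000 to $40,000 doubles income and marks a large difference in housing, food security and access to care. Going from $160,000 to $180,000 adds 12.5% where those needs are mostly met. The association between income and longevity is well established to flatten as income rises.

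How much could that matter? If we take a logarithmic curve as a rough guide, the two gains are proportional to ln(2), or 0.69, and ln(1.125), or 0.12. That is about a sixfold difference. Adjusting for education, insurance and disability may shrink both gains and alter their ratio, but is unlikely to make them equal. Our straight line probably understates the gain in poor tracts and overstates it in rich ones.

So the planned model will report identical gains by construction, whereas the real association is very likely several times larger at $20,000. For the briefing, we should refit with an income spline, compare it with log income, and report both contrasts with confidence intervals, describing them as associations between tracts.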